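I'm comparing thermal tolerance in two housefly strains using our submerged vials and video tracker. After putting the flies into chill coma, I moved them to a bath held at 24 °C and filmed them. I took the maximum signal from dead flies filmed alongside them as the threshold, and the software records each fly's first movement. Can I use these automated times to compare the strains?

Yes, go ahead. Automated endpoints can run late when last movement is scored in warming water with a threshold borrowed from static assays, probably because artifacts after coma count as activity. You are scoring first movement at a steady temperature, with noise measured in the same recording. Once a fly has moved, later artifacts cannot change its time. Sum activity in bins of about 15 seconds, subtract the threshold for that bin length, and set negatives to zero. Take the first positive bin as recovery, and compare the strains as planned.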